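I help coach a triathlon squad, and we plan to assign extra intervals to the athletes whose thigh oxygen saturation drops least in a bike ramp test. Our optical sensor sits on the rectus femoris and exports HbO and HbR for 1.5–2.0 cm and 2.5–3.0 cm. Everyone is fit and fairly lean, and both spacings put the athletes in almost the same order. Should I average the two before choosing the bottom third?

Hold off on choosing, because your bottom third may partly be the athletes with the most fat under the sensor. Multi-distance sensors largely cancel thin absorbers such as pigment, but fat occupies part of the volume both pairs sample. It resembles muscle in saturation at rest and changes less during work. Even a few millimetres can blunt both drops and produce matching rankings. Averaging keeps that shared bias.

1. Measure adipose thickness at the sensor site in every athlete, using ultrasound or calipers consistently. This is the essential missing measurement.
2. For each pair, compute total hemoglobin as HbT = HbO + HbR and saturation as SmO2 = 100 × HbO/HbT. These signals include myoglobin.
3. Subtract SmO2 at exhaustion from SmO2 during light pedaling. Avoid a resting baseline, since starting to pedal can alter blood flow and possibly tissue geometry.
4. Compute 100 × (HbT_long − HbT_short)/HbT_short. Muscle has more hemoglobin than fat, so a positive value suggests layering even where saturations match.
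5. Plot drop against thickness for each pair, fit drop = a + b × thickness, and obtain the confidence interval for b. Give this step the most weight, because a negative slope suggests that fat is influencing your ranking.
6. Check whether sex or fitness could account for the trend.

If drops shrink with thickness, treat them as probably attenuated. Compare athletes of similar thickness, or examine how far each lies above or below the fitted line, and see whether the same people still come last. This does not reveal anyone's true muscle desaturation, as the evidence is limited and no correction factor is established.

A small, lean squad may give a flat slope even when fat matters. If you cannot measure thickness, its contribution is unknown, and I would not assign training from this ranking alone.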